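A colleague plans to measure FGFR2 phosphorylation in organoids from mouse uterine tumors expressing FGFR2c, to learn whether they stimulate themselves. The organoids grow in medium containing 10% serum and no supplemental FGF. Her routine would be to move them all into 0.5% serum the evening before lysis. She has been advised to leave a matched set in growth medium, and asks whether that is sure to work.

With her routine alone, she could miss real activity. In one endometrial cancer line grown in two dimensions, starvation lowers both the cells' FGF2 and their basal phosphorylation, yet added FGF2 still activates the receptor strongly. The experiment then looks like a sound negative.

Yes, keeping cells in full serum works in that setting: it reveals activation that starvation misses. It is also the right way for her to find out whether starvation costs her any signal. The effect itself may not carry over to mouse organoids, however. Laboratories report differing outcomes, and osteosarcoma cells can even release more FGF2 when deprived of serum.

She should hold matched organoids for 16 hours in either 10% or 0.5% serum, keeping the matrix and other supplements alike. Each group then receives 30 minutes with or without 10 ng/mL FGF2, in the presence of vehicle or the FGFR inhibitor infigratinib at 300 nM. All four treatments need 5 µg/mL heparin sulphate. Only phosphorylation that disappears with inhibitor counts. She should also stain organoids from each medium for FGF2 without adding ligand. A weak response to added FGF2 in full serum need not mean failure, since high basal activity can mask it.

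These measurements cannot say where the ligand comes from. For that, she should knock down FGF2 in 10% serum, verify the depletion and compare with a non-targeting control. Lost signal that returns with added FGF2 argues for self-stimulation. Unchanged signal could come from remaining FGF2, a different ligand or serum, and she should then assign no source.

She should take the advice. If basal activity is absent in both media, she can report it as undetected once the FGF2 control is confirmed. If activity and FGF2 both outlast starvation, she can return to her routine. If activity declines, she should keep the organoids in growth medium.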